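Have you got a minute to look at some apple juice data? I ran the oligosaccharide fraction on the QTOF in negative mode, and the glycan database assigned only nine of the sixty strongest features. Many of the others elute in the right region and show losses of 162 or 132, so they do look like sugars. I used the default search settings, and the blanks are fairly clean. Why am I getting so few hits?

Most likely you're searching the wrong kind of glycan. Default settings usually favor mammalian N- and O-glycans, whereas apple juice contains mainly pectin and hemicellulose fragments. Build a composition list covering about 2 to 15 residues of hexose (162.053), pentose (132.042), deoxyhexose (146.058) and hexuronic acid (176.032). Allow methyl esters (14.016), acetyl groups (42.011) and loss of water, since pectin lyase used in processing leaves unsaturated products. Check that the reducing end setting matches your preparation.

The next suspect is ion assignment. Neutral sugars often appear as formate or chloride adducts, 46.005 and 35.977 above the deprotonated ion, and acidic ones can be doubly charged. Your sixty features probably also include in-source fragments, so group those with identical elution profiles. Fragments should weaken relative to their parents at a gentler source voltage.

The quickest test is to work through the ten strongest unknowns by hand, using your nine hits to check mass error, then search again at 5 to 10 ppm. For any leftovers, look for fragments at m/z 273 or 300/301. Phloretin and quercetin glycosides also lose 162 or 132, and need a plant metabolite library such as MassBank or GNPS. If some still don't fit, allow one extra oxygen (15.995) in case they are oxidized oligosaccharides. Confirm those by fragmentation, since a formate adduct of another sugar can have the same formula.

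Report matches as compositions until standards or enzyme digests establish the isomers.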